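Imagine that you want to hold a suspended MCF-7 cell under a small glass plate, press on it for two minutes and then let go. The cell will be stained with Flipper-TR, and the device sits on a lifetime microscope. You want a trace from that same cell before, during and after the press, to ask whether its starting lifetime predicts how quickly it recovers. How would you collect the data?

A short compression may bring fixation to mind. When a response is over before you can get cells into focus, you can stain them alive, fix within about a minute and compare with identically fixed controls, once an osmotic pair has shifted the same way live and fixed. In suspended MCF-7 cells, that captures a rise which a delay would lose.

But look at what our question asks of each cell. We need its baseline, its response and its recovery. A fixed cell supplies just one time point, and separate aliquots cannot tell you which starting value belongs with which recovery. Besides, our cell is already held under the objective.

So we use the probe in the ordinary way. Stain, focus on the equator and record a baseline, then keep acquiring through the press and release. Fit each frame with two exponentials and follow the component with most photons. Record unpressed cells on the same schedule to reveal any drift. For this question, image live from start to finish.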